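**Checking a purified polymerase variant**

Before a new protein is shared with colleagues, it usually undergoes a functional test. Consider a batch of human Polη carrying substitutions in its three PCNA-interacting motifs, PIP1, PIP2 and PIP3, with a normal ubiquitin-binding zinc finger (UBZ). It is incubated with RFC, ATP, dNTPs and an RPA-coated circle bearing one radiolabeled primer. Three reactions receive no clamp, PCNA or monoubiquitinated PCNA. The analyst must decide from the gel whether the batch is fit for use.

A good batch gives less extension with either clamp than with none. Loading appears to obstruct the primer end, and Polη needs an internal box, PIP1 or PIP3, to overcome this with unmodified PCNA. The UBZ supports stimulation only if at least one PIP box remains. A specification demanding no change with PCNA, or partial rescue by ubiquitin, would therefore reject sound protein.

Begin by comparing the no-clamp lane with a reference preparation to judge catalytic activity. This signal must be strong enough to show a fall, without being saturated. Next, calculate the fraction of primers extended beyond a fixed length, and divide each clamp value by the no-clamp value. Run wild type with the same reagents, since its ratios should exceed one if loading works.

Accept the mutant when basal activity is normal and both ratios are below one. Equal lanes call for checks of loading and saturation, while stimulation suggests a mix-up or contaminating polymerase. The supporting evidence is qualitative and limited, so set numerical limits from replicates of verified batches.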